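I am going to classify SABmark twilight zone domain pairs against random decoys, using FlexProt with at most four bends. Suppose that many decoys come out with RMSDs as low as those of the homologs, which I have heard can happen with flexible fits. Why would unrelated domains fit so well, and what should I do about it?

Moving fragments independently sharply reduces decoy RMSD, and even with only four bends, it distinguishes the classes less well than rigid fitting does. The cause is unsettled. Decoys may contain locally similar pieces, or the aligner's preference for tightly fitting fragments may give almost any pair a low value.

Your remedy is the same either way. Retain FlexProt's N matches and superpose their original Cα coordinates as one body. Classify on that RMSD minus mN, choosing m and an upper cutoff to remove the most decoys while preserving at least 90% of homologs.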